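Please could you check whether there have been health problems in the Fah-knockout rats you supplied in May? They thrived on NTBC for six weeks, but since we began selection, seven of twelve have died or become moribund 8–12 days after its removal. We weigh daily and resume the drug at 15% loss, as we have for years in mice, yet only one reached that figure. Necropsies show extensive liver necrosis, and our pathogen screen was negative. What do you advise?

The likeliest cause is acute liver failure from NTBC withdrawal, so please put all survivors back on the drug today. Fah-knockout rats can develop severe injury before losing much weight, which makes the 15% mouse threshold unsafe, so they need rescue on a fixed schedule. I can't confirm the May shipment's health history without the colony records, but six healthy weeks, the timing and your negative screen all argue against a problem on arrival.

With your vet, give 1 to 2 mg/kg NTBC by mouth daily until they are drinking normally, alongside their maintenance water. Provide warmth, fluids and wet food, and check for hypoglycaemia. Moribund animals should be euthanised.

Allow at least two weeks for recovery, and once liver chemistry has settled, pilot a gentler schedule in two or three rats over several cycles, since tolerance may differ between colonies:

- Alternate 7 days at 0.2 mg/L in the drinking water with 4 days at 5 mg/L. Restore the full dose on the planned day however well they look. The low dose only slows the injury, and even two extra days per cycle can be fatal.
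- Measure ALT, AST and bilirubin at baseline, on day three and at restart.
- Check twice daily, and resume full NTBC immediately for reduced eating, lethargy, jaundice, 5% weight loss, rising bilirubin or a steep rise in enzymes.
- Expect to need more cycles, and give staff dated water changes for the whole experiment. For future recipients, start cycling a week before transplantation.

If this causes trouble, shorten the low-dose phase to five days or allow longer recovery, adjusting by blood results. Raise the low dose only in small steps, as 0.5 mg/L may give too little injury for selection. Check the chow too, since more protein means a greater tyrosine load, and see whether the deaths clustered among the youngest rats or those given retrorsine or other conditioning, which may need gentler cycles.

Illness in rats kept on full NTBC would change my assessment. In that case, check the drug preparation first, then send the animal IDs, liver sections and frozen serum for investigation alongside the shipment records.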